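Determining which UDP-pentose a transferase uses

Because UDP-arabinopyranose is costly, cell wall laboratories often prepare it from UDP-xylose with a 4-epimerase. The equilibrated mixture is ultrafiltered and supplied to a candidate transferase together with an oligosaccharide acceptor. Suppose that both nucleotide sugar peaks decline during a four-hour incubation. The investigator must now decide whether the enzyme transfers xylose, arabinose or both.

Begin by challenging a portion of the filtrate with fresh UDP-xylose for four hours, with no transferase present. Any rise in UDP-arabinopyranose shows that interconversion continues. Filtrate incubated alone is uninformative, since its ratio is already at equilibrium.

The check matters because ultrafiltration can leave epimerase activity behind. As the transferase withdraws one donor, the epimerase restores it from the other, and both peaks fall. How often filters fail in this way is unknown, as the evidence is indirect and comes from a single system. If the filtrate is active, use a different removal method, confirm that the sugars survive, and challenge it again.

Next, identify the sugar attached to the acceptor at early and late times. A single product alongside two declining donors suggests indirect depletion. Offer UDP-xylose that has never met epimerase and, separately, purified UDP-arabinopyranose. Balance donor loss against product, using a transferase-free control to allow for decay.

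A donor is established when it yields its own product under conditions in which neither the filtrate, the buffer nor the transferase preparation interconverts the pair.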